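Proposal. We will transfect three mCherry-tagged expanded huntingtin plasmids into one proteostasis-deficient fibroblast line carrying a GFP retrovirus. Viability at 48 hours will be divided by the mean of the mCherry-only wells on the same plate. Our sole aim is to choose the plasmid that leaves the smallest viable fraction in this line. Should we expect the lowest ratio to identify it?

Review. The reference here receives a real manipulation, and references that cause harm make treatments look milder. A snug sham stitch around a rat's eye does this in glaucoma work, raising pressure probably as it tightens. Similarly, mCherry may well kill some of these cells and raise all three ratios.

To change a conclusion, though, that distortion needs either a claim about the size of the toxicity or a comparison across different denominators, as between knockout and rescue. You are ranking plasmids in one line against one shared number. Viabilities of 0.2, 0.3 and 0.4 keep their order whether divided by 0.9 or by 0.5.

So yes, within sampling error, the lowest ratio will mark the lowest survival. Run the plate as proposed and choose that plasmid.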